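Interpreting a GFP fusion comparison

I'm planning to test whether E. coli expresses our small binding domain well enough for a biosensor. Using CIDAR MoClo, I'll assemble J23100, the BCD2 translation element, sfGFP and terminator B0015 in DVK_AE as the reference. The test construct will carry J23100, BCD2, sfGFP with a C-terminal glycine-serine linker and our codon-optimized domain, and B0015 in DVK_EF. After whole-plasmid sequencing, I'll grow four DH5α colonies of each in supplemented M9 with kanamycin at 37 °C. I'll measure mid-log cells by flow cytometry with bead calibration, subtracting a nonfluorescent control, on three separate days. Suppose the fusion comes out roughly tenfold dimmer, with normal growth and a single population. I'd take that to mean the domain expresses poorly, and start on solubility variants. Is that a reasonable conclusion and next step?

A tenfold drop would implicate the domain only if both plasmids drive expression equally, so I want to check how well they match. They share BCD2 and the start of sfGFP, which makes a large difference in translation initiation unlikely. Both vectors use kanamycin selection and the same origin, so I have little reason to expect very different copy numbers. Normal growth and a single population also argue against serious toxicity or plasmid loss.

The assembly junctions do differ, though. In DVK_AE the promoter follows the A fusion site, whereas in DVK_EF it follows the E site. J23100 is only 35 bases long and begins directly with its −35 element, so those different bases sit right beside a polymerase contact, in a region that can influence promoter strength. The same named promoter could therefore transcribe at different rates in the two constructs. Sequencing would confirm both designs without exposing this, and beads, extra colonies and extra days would simply measure the bias more precisely. I cannot predict its size or direction, but a severalfold effect is plausible, and that would substantially change the interpretation.

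I also wonder whether dimness would point to solubility. Superfolder GFP folds robustly and is translated first here, so it can remain fluorescent even when its partner aggregates. A real loss of signal could instead reflect proteolysis, perhaps prompted by the new C terminus, or a less stable transcript. Solubility variants might fix neither.

I would hold off on the variants and make two changes. First, build the fusion in DVK_AE with the same promoter and terminator parts as the reference, so that only the coding sequence differs. Second, if the gap persists, run an anti-GFP blot of soluble and insoluble fractions, and pursue solubility variants if the fusion is substantially insoluble. I am confident that the present comparison risks blaming the domain for a promoter context effect, though much less sure that this would explain the whole tenfold difference.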